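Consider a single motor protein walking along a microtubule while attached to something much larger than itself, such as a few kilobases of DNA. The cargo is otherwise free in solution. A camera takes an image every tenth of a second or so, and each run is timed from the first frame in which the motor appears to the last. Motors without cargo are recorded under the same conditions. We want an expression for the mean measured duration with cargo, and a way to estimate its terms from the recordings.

The usual approach calculates drag, finds it far below a piconewton, and predicts an unchanged duration. Its flaw is that it equates detachment with disappearance. A recorded run ends only when the motor escapes.

**Start with the gap.** A detached motor diffuses a distance x in about x²/(2D), where D is its diffusion coefficient. Attaching 3 kb of DNA lowers D roughly tenfold, allowing more time to rebind. Over tens of nanometers, the gap still lasts under a millisecond and goes unrecorded.

**Count the segments.** Let bare runs be exponential with mean τ_bare, and let p be the probability that cargo converts an escape into an unseen rebinding. Assume that gaps are brief and intrinsic detachment is unchanged. A visible run then contains, on average, 1 + p + p² + … = 1/(1 − p) segments, so

τ_cargo = τ_bare/(1 − p).

Thus p = 1/3 is enough to lengthen runs by half. Escape still occurs at a constant rate, (1 − p)/τ_bare, so the distribution stays exponential and its shape cannot rule out merging.

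**Plan the recording.** For kinesin-1 with 3 kb DNA, expect roughly 35-50% longer runs. Choose movie lengths, illumination, and microtubules that preserve the tail even if the mean doubles.

**Estimate the terms.** A pooled mean is dominated by bare motors when few carry cargo. Therefore, label cargo in a second color and score colocalized runs separately, using the rest as internal controls. Fit both groups with the same minimum duration, bootstrap the ratio of means, and calculate p = 1 − τ_bare/τ_cargo.

**Test the assumptions.** Evidence for the size is limited, rebinding is inferred, and both may depend on motor, cargo, and salt. Confirm unchanged velocity and no sticking by cargo alone. Shorter DNA or higher salt should lower the ratio.

**Respect the boundary.** The derivation requires rebinding nearly in place. An anchored tether under tension recoils, so detachments appear as backward slips unless they fall below the spatial detection limit. Do not apply the factor there, and report τ_bare alongside any free-cargo duration used as a zero-load reference.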